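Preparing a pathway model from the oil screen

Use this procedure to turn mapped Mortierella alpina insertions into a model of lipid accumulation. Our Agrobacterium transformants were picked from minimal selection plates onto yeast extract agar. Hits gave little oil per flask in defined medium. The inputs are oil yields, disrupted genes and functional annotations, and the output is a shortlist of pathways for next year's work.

The usual first move is pathway enrichment, but that could present nutrient requirements as lipid regulation.

1. Establish bacteria-free single-spore lines on rich agar. Auxotrophs can pass minimal selection, perhaps fed by neighboring cells, and low-yield screening concentrates them.
2. Plate equal washed inocula separately on rich, minimal and screening media, with parental controls, to expose dependence on supplements.
3. Add nutrients to poor growers, in pools and then individually, and remeasure biomass and oil. Recovery of both points to a nutritional cause.
4. Analyze those strains separately so that their genes do not distort the model.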